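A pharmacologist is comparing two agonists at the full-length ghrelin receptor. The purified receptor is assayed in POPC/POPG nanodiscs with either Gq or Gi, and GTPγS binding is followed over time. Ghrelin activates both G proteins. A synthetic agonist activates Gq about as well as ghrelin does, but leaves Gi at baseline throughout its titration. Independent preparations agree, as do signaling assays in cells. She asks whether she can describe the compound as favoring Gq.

The usual approach is to compare each response with its baseline and attribute a missing one to the ligand. Its weakness is that the receptor's surroundings also shape the signal. Whether that matters here follows from how the signal arises.

First, a G protein binds some GTPγS without any agonist. The response due to a ligand is therefore R = rate with ligand − rate without ligand, with both rates measured for the same G protein in the same environment.

Second, R depends on how much functional receptor occupies states that can activate that partner. Both the ligand and the material around the receptor can influence those states.

Third, a value near zero can consequently have two explanations. The ligand may disfavor the coupling, or the environment may suppress it. The second is a concern in detergent, including LMNG/CHS, where one response can vanish while the others survive. Such a result needs repeating in lipid.

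Here, however, the measurements were made in phospholipid nanodiscs. The receptor already sits in a bilayer, and cells show the same pattern. Micelles cannot be the cause, so the ordinary analysis goes ahead.

1. Fit the initial rates and calculate R for each agonist and G protein.
2. Confirm from the Gq titration that the synthetic agonist reached saturation.
3. Compare the rates at saturation with the matching ligand-free rate by Dunnett's test, treating independent preparations as replicates.
4. Express each response as a fraction of the ghrelin response, with a confidence interval that shows how much Gi activity could have gone undetected.

Ghrelin shows that the Gi is functional, and the Gq response shows that the compound is active. She can report that it favors Gq over Gi relative to ghrelin, naming the lipids and cells used. No further reconstitution is needed.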